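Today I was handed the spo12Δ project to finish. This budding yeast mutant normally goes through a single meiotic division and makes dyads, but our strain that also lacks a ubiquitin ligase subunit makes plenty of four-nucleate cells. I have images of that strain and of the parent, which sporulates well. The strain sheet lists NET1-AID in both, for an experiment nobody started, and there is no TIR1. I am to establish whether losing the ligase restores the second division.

A quick write-up would give the ligase credit for everything, including whatever the Net1 tag does. A degron can cost a protein some ninety percent of its abundance even without TIR1. The parent might shrug that off while spo12Δ responds strongly, so neither its health nor the shared background reassures me.

I will therefore count NET1-AID as a third mutation. It sits uncomfortably close to the question, since Net1 restrains Cdc14 and Spo12 helps release it.

The strains I need most are tagged spo12Δ and the untagged double mutant, so those crosses come first. I will then fill out all eight genotypes: wild type, each single and the double, with either version of NET1. Meanwhile, I can compare Net1 levels at equivalent meiotic stages without auxin. That takes an antibody to Net1, as our tag antibody would leave the reference lanes blank.

For each version of NET1, the ligase effect is the four-nucleate fraction in the double minus that in spo12Δ. Independent sporulations will supply the error bars. If the rescue survives removal of the tag, I can credit the deletion. If tagged spo12Δ already divides twice, the tag suppresses. Both could be true. If only the combination works, I will describe a joint effect.

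Should Net1 turn out low, I will restore its level and look for the return of dyads, or weaken expression of untagged Net1 and look for the same rescue.

A negative untagged result would not rule the ligase out. Its other substrates could accumulate and block division for a separate reason. I would need to disable that route and test again.

I have no evidence yet that this tag is faulty, and the ninety percent figure comes from just one other protein. If the blots and mutant counts agree between backgrounds, I will proceed with ordinary epistasis.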